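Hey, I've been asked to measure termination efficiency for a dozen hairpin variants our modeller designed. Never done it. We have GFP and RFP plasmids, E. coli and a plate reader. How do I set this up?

Put each hairpin between GFP and RFP on one transcript, so GFP reports expression and RFP reports readthrough.

1. Build a low-copy plasmid with a moderate promoter, GFP, a cloning site, RFP and a final strong terminator. Give each gene its own ribosome binding site.
2. Insert each hairpin with its U-tract as annealed oligos, keeping the flanks identical. Leave about 30 to 50 bases after the GFP stop codon, since nearby ribosomes can disrupt folding.
3. Include a neutral spacer of similar length, a known strong terminator such as rrnB T1, and nonfluorescent cells.
4. Grow three sequence-verified colonies each overnight, then dilute 1:100 into 200 µL supplemented M9 in a black, clear-bottomed plate.
5. Shake at 37 °C, reading OD600, GFP (about 485/515 nm) and RFP (580/615 nm for mCherry) every ten minutes at fixed gain.
6. Subtract the nonfluorescent background at matched mid-log OD. Divide each variant's RFP/GFP ratio by the spacer's, then subtract from one to get efficiency.

Run the controls first to set the gain and find your detection limit, since variants above roughly 95% can be hard to separate. Hairpins can also change mRNA stability, so if GFP shifts markedly or a result surprises your modeller, check by in vitro transcription with E. coli RNA polymerase.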